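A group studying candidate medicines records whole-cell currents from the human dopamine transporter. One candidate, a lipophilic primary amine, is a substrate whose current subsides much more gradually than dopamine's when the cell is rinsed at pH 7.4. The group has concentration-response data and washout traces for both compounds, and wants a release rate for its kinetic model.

Equating the washout rate with release could assign the cell's emptying time to the transporter.

Let A be the fraction of transporters carrying current, F the free outward-facing fraction, and c the substrate concentration just outside. Approximately, dA/dt = kon·c·F − k·A, where kon describes binding and k combines release and return. Decay reveals k only when c·F is negligible.

However, amine that entered the cell leaks back out and sustains c. Entry scales with the neutral fraction, 1/(1 + 10^(pKa − pH)), so recording at external pH 5.5 from the outset cuts it about 80-fold.

Some amine still enters, so F must also be removed. Switch from five to ten times Km directly into saturating blocker at pH 5.5 within 100 ms. Fit single exponentials for both substrates. Their difference may vanish altogether, giving only a lower bound on the release rate. Persistent slowness supports slow release or a slow conformational step.

Support comes from the serotonin transporter and is inconsistent across labs. Check that dopamine currents tolerate the acid and that more blocker does not speed decay further.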